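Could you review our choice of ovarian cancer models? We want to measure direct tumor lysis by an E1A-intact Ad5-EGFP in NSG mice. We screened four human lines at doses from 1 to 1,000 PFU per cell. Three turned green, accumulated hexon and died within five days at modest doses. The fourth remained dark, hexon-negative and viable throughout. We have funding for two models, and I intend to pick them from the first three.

Choose two of the three sensitive lines, using killing and reliable engraftment as your criteria.

A dark reporter is a poor reason to reject a mouse line intended for immune studies. There, human adenovirus can stop after early expression while the tumor still responds through T cells, so E1A decides whether the line stays. Your tumors will grow in NSG mice, which lack functional T, B and NK cells. That route to a response is absent, and finding E1A in the fourth line would not make it a useful model of lysis.

Repeat the viability titration in three independent experiments with the same seeding conditions and endpoint. Subtract the medium blank, divide each reading by its blank-subtracted mock value, and fit a curve to estimate the dose that halves viability. If engraftment permits, take one highly sensitive line and one moderately sensitive line. Randomize established tumors to virus or vehicle, follow their volumes, and examine sections for hexon and necrosis. Report the fourth line as resistant to killing under your conditions.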